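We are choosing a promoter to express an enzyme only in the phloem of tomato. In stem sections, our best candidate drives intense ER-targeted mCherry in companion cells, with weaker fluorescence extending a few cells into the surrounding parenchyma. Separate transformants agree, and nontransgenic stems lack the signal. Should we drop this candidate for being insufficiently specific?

Rejecting a promoter because nearby cells glow assumes that they made the protein. However, some mCherry can miss the ER and spread through plasmodesmata, in every transformant alike. Image parenchyma nuclei in thin, high-magnification sections, exposing for the faint signal. A ring and network around a dark nucleus support local expression. Filled nuclei and cytoplasm, dimming away from ER-labeled companion cells, suggest imported protein, without excluding weak expression. The evidence for this comes from Arabidopsis roots, so check your tomato boundary by RNA in situ hybridization before deciding.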